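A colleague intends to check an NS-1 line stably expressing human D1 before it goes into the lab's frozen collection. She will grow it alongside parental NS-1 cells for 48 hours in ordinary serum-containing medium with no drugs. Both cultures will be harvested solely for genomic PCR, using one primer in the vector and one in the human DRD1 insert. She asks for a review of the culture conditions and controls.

The culture medium deserves a moment's thought with this line. NS-1 is a PC12 subclone that makes dopamine, and once it expresses human D1, that dopamine activates the receptor and causes neurites to grow without added agonist. When the task is to measure agonist-induced outgrowth, this spoils the vehicle baseline. Such assays are run in 10 µM reserpine to deplete the dopamine, with reserpine alone as the reference. The cells can be carried beforehand in 10 µM haloperidol, which is washed off before testing.

Her cultures, however, will supply only genomic DNA. The insert is equally detectable whether its protein product is active or idle, so neither drug would improve the answer. The usual procedure is sufficient.

1. Grow the two lines in separate, clearly labeled vessels for the planned 48 hours.
2. Collect similar numbers of cells, rinse them in phosphate-buffered saline and extract genomic DNA. Handle the parental sample first to limit carryover.
3. Measure the DNA concentrations and use equal amounts in each reaction.
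4. Set up the vector-to-insert PCR on both samples. Add a no-template reaction to reveal contamination and, if available, diluted expression plasmid as a positive control, pipetted last.
5. Amplify an endogenous rat gene from both samples, so that a missing transgene band cannot be blamed on poor DNA.
6. Cycle under conditions suited to the primers and polymerase, then run the products on an agarose gel beside a size ladder.
7. Accept the transgene as present if the D1 sample gives the predicted band, the parental and no-template reactions lack it, and both DNA samples yield the rat product.

That result would confirm the presence of the insert, which is all she needs from these cultures. She should go ahead in ordinary medium as planned.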